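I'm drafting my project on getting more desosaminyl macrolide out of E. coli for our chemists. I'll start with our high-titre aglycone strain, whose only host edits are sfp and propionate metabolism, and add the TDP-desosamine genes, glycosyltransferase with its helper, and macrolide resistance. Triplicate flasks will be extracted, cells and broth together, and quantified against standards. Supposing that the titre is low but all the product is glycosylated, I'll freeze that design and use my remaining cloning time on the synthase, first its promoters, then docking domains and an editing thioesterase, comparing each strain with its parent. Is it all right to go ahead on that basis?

The plan rests on a familiar rule: if an intermediate does not accumulate, the step that makes it is limiting. Extracting cells and broth together removes the worry that exported aglycone is being missed, and standards and triplicates make the measurement credible. The resistance gene reduces the risk of product toxicity, while the helper protein should give an active glycosyltransferase.

The rule also requires that aglycone production be independent of what happens downstream. Here the starting strain already makes plenty. If glycosylation merely converted that supply, product plus remaining aglycone should roughly equal the original molar titre. A low titre with no aglycone left would mean that adding the sugar pathway had suppressed total polyketide output, even though the promoters, docking domains and editing capacity of the synthase were unchanged.

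Expression burden could do that, but so could strain on sugar nucleotide metabolism. Desosamine is made from TDP-4-keto-6-deoxyglucose, which E. coli also directs into its own envelope sugars, and this host has not been edited to remove that competition. The added pathway could be poorly supplied while also disturbing the host enough to lower production. A small sugar flux would then suffice to glycosylate the small amount of aglycone remaining. The mechanism is uncertain, but it is fairly clear that complete conversion would not establish spare glycosylation capacity, and comparing successive synthase variants with their parents would never test it.

The design should therefore not be frozen on that result. Run the original aglycone strain alongside and compare total molar macrolide. If the total has fallen, spend the next cloning round on the sugar side, testing deletion of competing branches such as rmlC, wecE and, where present, vioA, and judging by absolute titre. Synthase tuning should follow once those changes stop helping.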